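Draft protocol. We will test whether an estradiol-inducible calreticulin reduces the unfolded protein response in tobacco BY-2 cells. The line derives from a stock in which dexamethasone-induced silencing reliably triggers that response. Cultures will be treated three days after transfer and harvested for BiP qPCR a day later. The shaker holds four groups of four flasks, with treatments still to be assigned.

Comments. Turning on this gene also means adding a compound, and an untreated control cannot separate their effects. Similarly, antibodies to the marker CD303 can stain cultured blood cells that barely express it, probably through antibody-binding receptors, and omitting the antibody cannot expose this. Here, any suppression by estradiol would be read as relief by calreticulin.

Estradiol alone can dampen this response in MEcPP-accumulating Arabidopsis lacking an estradiol-inducible construct, despite normal silencing and MEcPP accumulation. Whether BY-2 cells behave likewise needs checking in the first run.

1. Assign two groups to the parent and two to the derivative, deferring unstressed baselines.
2. Give all four dexamethasone.
3. Add estradiol to one group per line and vehicle to the other.
4. Attribute to the construct only the log2 change beyond the parent's.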